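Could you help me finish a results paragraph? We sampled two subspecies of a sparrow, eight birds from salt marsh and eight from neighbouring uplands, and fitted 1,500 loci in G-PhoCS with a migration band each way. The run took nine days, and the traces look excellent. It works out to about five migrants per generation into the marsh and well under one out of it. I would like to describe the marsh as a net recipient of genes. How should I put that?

Calling the marsh a net recipient now could get the direction backwards, or invent an imbalance where exchange is equal. Once Nm passes about 1, G-PhoCS can give different amounts and directions from identical input, probably because the birds are close to a single interbreeding population. Excellent traces do not exclude this, and your small outward estimate is just as doubtful as the large one.

Start at least two more runs with fresh seeds. Within each, multiply each scaled migration rate by the receiving population's θ and divide by four to obtain Nm. Put all runs in the paper, without merging any that conflict.

If direction matters, simulate sequences with your sampling, population sizes and divergence time, under equal and one-way exchange at Nm from 0.01 to 10. Refit each dataset several times with your settings. You need one-way flow recovered correctly and equal flow left equal. The cutoff has not been widely tested, so this is your own check on it.

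Unless the reruns and simulations both hold up, write: "Gene flow between subspecies was high (Nm > 1), but its exact amount and direction were unresolved." Seek independent support from FST or ancestry tracts.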